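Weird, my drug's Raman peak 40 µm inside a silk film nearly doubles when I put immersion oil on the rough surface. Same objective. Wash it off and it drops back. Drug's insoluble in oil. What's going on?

The oil is almost certainly acting as an index match. A rough boundary between air and silk scatters and distorts the laser on the way in and the Raman light on the way out, so the focus blurs and less signal gets through the confocal aperture. Oil (index about 1.52) is close to silk (about 1.54), so it fills the roughness and makes it nearly invisible. A doubling is plausible, and the reversal on washing fits.

To check, compare the drug peak with a silk band, such as amide I near 1665 cm⁻¹, with and without oil. Both should rise by about the same factor. If the ratio changes, run the oil alone in case one of its bands lies under your peak. If it doesn't, you may be sampling a different depth in an unevenly loaded film, so find the silk surface again and run a short depth scan each way.

I'd make use of the effect. With a dry objective, put a coverslip over a thin layer of oil, keep the lens clean, and set the correction collar if there is one. Your true depth will be roughly 1.5 times the stage travel below the silk surface. An oil objective gives sharper profiles and nearly true depths. Either way, report the drug to silk ratio, which largely cancels differences in roughness.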